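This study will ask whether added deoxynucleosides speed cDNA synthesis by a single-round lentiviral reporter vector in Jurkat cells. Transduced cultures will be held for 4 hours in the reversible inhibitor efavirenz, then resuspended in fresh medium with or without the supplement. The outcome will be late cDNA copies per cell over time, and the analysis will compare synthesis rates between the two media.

The natural first analysis would fit both curves from the moment of resuspension. That assumes an immediate restart, which reversible binding does not guarantee. In 293T cells, cDNA synthesis by a VSV-G-pseudotyped HIV-1 vector remains suppressed after 4 hours of 10 μM nevirapine and a medium exchange. This may or may not carry over to efavirenz in Jurkat cells, so a recovery check will precede the rate comparison.

In each medium, we will compare a single exchange with repeated washes, alongside untreated and continuously inhibited cultures. Late cDNA will be quantified by qPCR 0, 2 and 4 hours after removal. Restart will be judged by the onset of the increase, since particle decay alone could lower the endpoint.

Should neither removal give a prompt onset, we will explore a shorter exposure or a lower dose, without presuming that either helps. Any reduced dose must still block adequately, and the check will be repeated. Rates will be fitted from resuspension only under a procedure that gives a prompt restart in both media.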